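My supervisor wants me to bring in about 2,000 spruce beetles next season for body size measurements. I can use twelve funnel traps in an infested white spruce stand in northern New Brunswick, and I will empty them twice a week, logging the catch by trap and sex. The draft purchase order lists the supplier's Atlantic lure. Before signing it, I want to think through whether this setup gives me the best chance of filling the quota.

The Atlantic lure contains frontalin, seudenol and terpenes, but no MCOL, and that catches my eye for an infested New Brunswick stand. Here, MCOL with seudenol and spruce terpenes brings in several times as many spruce beetles, in white spruce as well as red. An effort that would fill my quota with that blend might give me only 500 or fewer with the lure on the order. Substituting the Rocky Mountain product would also leave me well behind.

I am not extending an old survey or applying a threshold, and I have no use for the predator *Thanasimus dubius*. Catching under a fifth as many of those suits me.

My setup will be as follows.

1. I will fit all twelve traps with racemic MCOL and racemic seudenol, each releasing 2 to 4 mg per day at 25°C.
2. I will add spruce terpenes at 120 to 130 mg per day at 25°C, and use no frontalin.
3. At each collection I will separate out eastern larch beetles, which neither lure reliably avoids. They can be a quarter of the *Dendroctonus*, so I may need around 2,700 in total.
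4. I will sex the confirmed spruce beetles, expecting roughly 500 females among 2,000.

My supervisor will ask why the blend wins. One possibility is that it contains the main compounds eastern beetles produce. Another is that MCOL and seudenol together are a stronger signal in any region, through synergy or just more material in the air. Neither account is established, and I cannot say that leaving out frontalin is itself responsible for any of the gain.

Does that affect my purchase? It would make me compare lures locally before switching outside the province, and even that would only identify the winner without explaining it. At my site the gain is known whatever its cause. I am rewriting the order for MCOL, seudenol and spruce terpenes.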